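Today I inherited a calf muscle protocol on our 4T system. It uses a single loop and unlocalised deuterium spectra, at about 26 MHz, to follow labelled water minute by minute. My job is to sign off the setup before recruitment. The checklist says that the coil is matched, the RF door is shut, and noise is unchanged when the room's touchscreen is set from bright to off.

The touchscreen catches my eye. It may only tell the drivers to darken the lamps, leaving their mains supply connected. Unchanged noise could therefore mean that they interfere equally at both settings. I need a baseline with the lighting breaker off.

I'll get facilities to label it, checking the technical room too, and to confirm that I can switch it without losing ventilation, oxygen monitoring, emergency lights or the intercom. Then I'll load a phantom, shut the door and alternate bright, touchscreen-off and breaker-off recordings, with no transmission and unchanged gain and bandwidth.

I'll inspect the spectra and divide each noise standard deviation by the isolated one. That ratio squared is the averaging penalty, which would come straight out of our time resolution.

The precedent is just one 7T room, so ours may show nothing. Unless the touchscreen proves equally quiet, though, I'll specify breaker isolation for calibrations and every session, with participants warned and monitored, and power restored before they leave the bore.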